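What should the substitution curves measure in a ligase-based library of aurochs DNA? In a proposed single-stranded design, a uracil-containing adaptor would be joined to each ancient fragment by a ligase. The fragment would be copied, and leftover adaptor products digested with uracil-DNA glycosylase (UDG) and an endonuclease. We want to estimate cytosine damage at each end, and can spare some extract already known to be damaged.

Damaged cytosine becomes uracil and reads as T. At each position, the estimate is therefore T calls at reference cytosines divided by all calls there. This reflects the extract only if damaged and undamaged ends are recovered equally.

That condition fails in ancient libraries made by TACS-TOPO, a topoisomerase-based protocol, when a uracil adaptor is combined with UDG and the endonuclease APE 1. The 3′ signal vanishes despite prior copying, while 5′ damage, yield and mapping look normal. It is not established that a ligase design shares this loss, but if so, your 3′ estimate would be falsely low.

To isolate digestion, hold everything else constant. Split one library from the spare extract just before that step, digest half, and sequence both shallowly. Compare yields and both end plots. Equal preservation means digestion can stay. If both lack signal, examine trimming and compare an adaptor whose uracil is replaced by a baseless dSpacer. If only the digested half loses it, try dSpacer without either enzyme first.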